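An enzyme assay for oxidised glutathione is meant to measure traces in a drop of blood. I note that solvent cleanup beforehand can make samples read low against untreated standards, probably because a little solvent dissolves in the sample and inhibits the enzyme.

PCR on sheep nasal swabs has a related weakness. Something survives DNA purification and impedes amplification, so a diluted extract can test positive when the full-strength one doesn't. Either test can report scarcity when its enzyme is merely struggling.

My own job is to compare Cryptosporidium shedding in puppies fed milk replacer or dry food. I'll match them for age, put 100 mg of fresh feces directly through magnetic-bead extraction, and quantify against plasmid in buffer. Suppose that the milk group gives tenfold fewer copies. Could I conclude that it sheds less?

I'd be comparing two kinds of crude material through one enzyme. Whichever carries more interfering matter will read lower, even with equal target. Diet-dependent fecal residues could be my leftover solvent, and just over three cycles of delay would imitate the whole difference. I couldn't yet credit the diet with reducing shedding.

I don't know this for puppies, but direct bead extracts of cat feces can be almost universally inhibited, and washing wins back three to four cycles. I'll try that on paired aliquots from both groups: 100 mg shaken in 1 mL of 2:1 chloroform:methanol in the hood, spun, and the solids dried completely before lysis. Positives must amplify at least as early as before. I'll compare diets only once added control DNA comes within one cycle of water, diluting extracts where necessary and correcting for that dilution.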